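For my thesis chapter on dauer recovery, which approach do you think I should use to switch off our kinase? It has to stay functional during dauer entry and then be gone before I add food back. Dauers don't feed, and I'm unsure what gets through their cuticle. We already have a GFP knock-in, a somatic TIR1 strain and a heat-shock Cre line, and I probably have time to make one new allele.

I'd use auxin-inducible degradation, and spend your one allele adding an AID* tag to the GFP knock-in. Auxin can act in dauers without feeding, and GFP lets you confirm depletion. Cre would leave existing kinase behind, and heat shock could itself affect recovery.

Before injecting, cross your TIR1 to an existing AID::GFP reporter and test it in dauers. This checks both uptake and TIR1 activity in your tissue.

For the experiment:

- Form dauers without auxin, select them in 1% SDS for 30 minutes, and wash well.
- Move them to unseeded plates with 1 or 4 mM K-NAA, a water-soluble auxin that avoids ethanol, which dauers can metabolize.
- Start with 24 hours of exposure, and check GFP against untagged dauers to allow for autofluorescence.
- Transfer to food with auxin, then score pumping over the first several hours and growth to L4 over two days.
- Include untreated degron animals and TIR1-only animals on auxin.

If recovery is normal or barely affected on K-NAA, repeat on 4 mM IAA with a matched ethanol control before accepting a negative, even if GFP is gone. The two auxins can give different phenotypes in growing larvae and might in dauers too.

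Confirm that the tagged strain enters dauer normally, since standard TIR1 causes some degradation without auxin. If it doesn't, cross in an available TIR1(F79G) line and use 5-Ph-IAA, titrating from 5 to 50 µM. If depletion is incomplete, try 48 hours or a TIR1 driver that is stronger in your tissue.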